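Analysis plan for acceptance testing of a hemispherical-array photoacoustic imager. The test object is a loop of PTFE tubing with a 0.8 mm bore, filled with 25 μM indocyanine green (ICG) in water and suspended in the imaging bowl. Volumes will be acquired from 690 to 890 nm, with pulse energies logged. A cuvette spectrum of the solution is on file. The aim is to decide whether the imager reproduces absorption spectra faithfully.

The natural first attempt is to average the center of the tube, divide by pulse energy and overlay the cuvette curve. That could fail a good imager. Aqueous ICG adsorbs to PTFE and appears to aggregate there, so its peak is likely to move from 780 to about 800 nm, with the shorter-wavelength band closer to it in height. No energy correction undoes a change in the dye. We will therefore proceed as follows.

1. We will prepare copper sulfate and nickel sulfate as stable standards, match their peak absorbances to the dye's and record all three cuvette spectra. About 100 mM copper sulfate gives an optical density of 1 per centimeter at 810 nm.
2. Both standards, the dye and water will be imaged together in identical loops under comparable illumination.
3. Before drawing regions, we will inspect slices perpendicular to each tube. An ICG ring beside filled sulfate discs indicates adsorption. Rings in all absorbers point to detector bandwidth or reconstruction.
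4. We will segment each entire tube, wall included, and subtract background to obtain the mean signal S(λ). A central region would miss bound dye while still admitting blurred wall signal.
5. We will compute P(λ) = S(λ) × A_copper(λ) / S_copper(λ), where A is cuvette absorbance.
6. Acceptance will rest on calibrated nickel matching its cuvette spectrum, since copper matches by construction. If only ICG disagrees, we will investigate the dye and tubing and leave the wavelength axis alone.

A shifted curve from a ring will not be archived as a reference for free ICG. We will flush and rescan to look for retained dye, then test another tube material, requiring a filled cross-section and cuvette agreement. The 20 nm estimate rests on narrow evidence and aggregation is inferred, so we will apply no fixed offset.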